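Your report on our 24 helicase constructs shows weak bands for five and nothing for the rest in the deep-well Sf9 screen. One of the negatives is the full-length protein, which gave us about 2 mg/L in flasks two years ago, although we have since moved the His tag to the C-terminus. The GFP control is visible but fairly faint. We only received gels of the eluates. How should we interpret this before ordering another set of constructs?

Please hold off ordering, because these negatives are inconclusive. GFP should be strong, so our screen probably underperformed. Even 2 mg/L gives only 2 µg per mL of culture, which is easily missed in a weak run. The five weak bands are promising, pending confirmation by Western or mass spectrometry.

There are three explanations, likeliest first:

1. Infection, mixing or aeration was poor. We should check the virus stocks and repeat with fresh cells at three doses. We should also look for sediment in infected blocks, including any used for amplification, because swollen Sf9 can settle at speeds that suit healthy cells. If ours have 2 mL round, U-bottom wells on a 3 mm orbit, we should shake at about 1,200 rpm.
2. Protein was lost during extraction or purification. Helicases often pellet with nucleic acid, so we would try nuclease and 500 mM NaCl, with fresh resin.
3. The C-terminal tag is buried or destabilizing. Moving it back could rescue the full-length protein, but the tag cannot explain the faint GFP.

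The quickest test is for us to run an anti-His Western on total, soluble, unbound and eluted fractions, regrowing if necessary. Little GFP in the total lysate points to the culture, while plenty points to recovery.

Please send the old N-terminally tagged virus or plasmid if you have it, so we can compare both full-length versions and GFP in blocks and 50 mL flasks. If only the old version works, retag before changing boundaries. If only flasks work, we should rescreen all 24 in flasks. Redesign makes sense for whatever still fails once the controls are strong.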